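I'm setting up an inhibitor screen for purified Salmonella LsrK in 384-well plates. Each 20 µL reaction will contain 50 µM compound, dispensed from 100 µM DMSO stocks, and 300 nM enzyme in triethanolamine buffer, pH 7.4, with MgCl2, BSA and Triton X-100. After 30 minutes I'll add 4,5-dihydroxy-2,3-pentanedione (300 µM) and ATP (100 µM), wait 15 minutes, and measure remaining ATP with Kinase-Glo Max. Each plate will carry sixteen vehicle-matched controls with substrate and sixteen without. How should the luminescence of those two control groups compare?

With active LsrK, I would expect the substrate wells to consume ATP and glow less than the wells without substrate. The sugar is in threefold excess, so much of the ATP could disappear, and 100 µM ATP is within the range of Kinase-Glo Max.

If I imagine the screen failing despite well-matched controls, I have to look for something shared by every well, and that takes me back to compound dispensing. Reaching 50 µM from a 100 µM stock is only a twofold dilution. Each 20 µL reaction therefore needs 10 µL of stock, making it 50% DMSO, and the vehicle controls get the same. During the 30-minute preincubation, before substrate and ATP are added, the proportion is higher still.

Could LsrK tolerate that? Many soluble enzymes cope with a few percent DMSO, but half the volume is likely to unfold or inactivate this kinase, and I wouldn't expect BSA or Triton to rescue it. Matching the vehicle makes the damage equal without preserving any activity. Both groups could give tight, respectable readings while every compound appeared inactive.

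The luciferase would also see about 25% DMSO after an equal volume of detection reagent was added. That would probably reduce the light output, but similarly in both groups, so the loss of kinase activity matters more.

As written, I expect the two groups to give nearly the same luminescence, both reflecting essentially unconsumed ATP, with no usable screening window. I would first check whether the stocks are really 100 µM, since 100 mM may have been intended. With 10 mM stocks, dispensing 100 nL gives 50 µM compound in 0.5% DMSO. After a short DMSO titration to confirm tolerance, the substrate controls should read well below those without substrate.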